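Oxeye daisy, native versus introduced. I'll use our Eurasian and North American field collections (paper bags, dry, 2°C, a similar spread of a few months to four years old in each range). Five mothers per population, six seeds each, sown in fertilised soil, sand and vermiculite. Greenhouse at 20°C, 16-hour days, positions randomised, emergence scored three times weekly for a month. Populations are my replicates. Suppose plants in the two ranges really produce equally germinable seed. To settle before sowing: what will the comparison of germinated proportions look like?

If this trial showed a false difference between ranges despite randomised positions and a common substrate, the cause would probably predate sowing. Storage is the obvious candidate, since a seed that died in its bag is scored just like one that was never germinable.

To bias the comparison, however, ageing must be both substantial and unequal between ranges. Oxeye daisy has long-lived seeds that tolerate drying, and four years dry at 2°C should cost little viability. The age distributions are also similar. As a rough illustration, even if old lots lost ten percentage points, and their share differed between ranges by a tenth, the resulting bias would be only one point.

The youngest lots might instead retain some dormancy. This species generally has little, and fresh lots occur in both ranges, so any effect should mainly add scatter among populations. A month at 20°C should capture most emergence.

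The two ranges should therefore show similar germinated proportions, differing only by sampling variation. Individual populations will vary, with thirty seeds giving a binomial standard error of up to about nine percentage points, but no systematic native or introduced advantage is expected. Sowing can proceed as planned.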